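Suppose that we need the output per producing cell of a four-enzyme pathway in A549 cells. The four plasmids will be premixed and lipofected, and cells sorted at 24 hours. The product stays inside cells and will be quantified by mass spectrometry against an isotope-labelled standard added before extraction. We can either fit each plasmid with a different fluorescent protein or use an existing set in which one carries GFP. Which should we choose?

Losses during extraction are the obvious concern, but the internal standard corrects for them. The harder matter is that the second option defines a population by a proxy. Where proxy and property disagree, a sorted fraction is really a mixture, and its average misrepresents the cells of interest. After a mouse heart attack, for example, a reporter of fibroblast activation at first leaves most activated cells dark, probably through delay, and so contaminates the negative fraction.

In our case the positive fraction is contaminated. Green cells missing an enzyme enlarge the divisor without completing the pathway, which makes true producers look inefficient.

The four-colour design is the right one. Each lipofected cell can carry thousands of plasmid copies, yet only about a third of expressing cells show all four plasmids. This unexplained shortfall persists with more DNA. By calculation, relying on one marker would understate output per complete cell roughly 1.5- to 2.5-fold.

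Prepare four single-plasmid samples for unmixing and four leave-one-out samples for thresholds, and collect live singlets above every threshold. Size the culture accordingly: if 30% of cells express anything, about 10% will qualify, so 100,000 complete cells require at least a million at the sorter.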